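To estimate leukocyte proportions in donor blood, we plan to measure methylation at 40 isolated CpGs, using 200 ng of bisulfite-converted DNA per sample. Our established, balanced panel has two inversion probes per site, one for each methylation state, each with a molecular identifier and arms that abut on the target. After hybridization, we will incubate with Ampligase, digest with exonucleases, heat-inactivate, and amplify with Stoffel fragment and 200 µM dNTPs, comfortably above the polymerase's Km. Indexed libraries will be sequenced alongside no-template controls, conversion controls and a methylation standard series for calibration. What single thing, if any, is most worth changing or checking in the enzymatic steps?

My first concern is whether enough molecules survive to give a useful fraction. At about 3.3 pg per haploid genome, 200 ng is roughly 60,000 copies of each site. If fragmentation and incomplete capture leave only 1 to 10% as circles, which is my guess, I still have 600 to 6,000 molecules. At 50% methylation, that gives a sampling error of about 2 to 0.6 percentage points per site, and the cell proportions draw on 40 sites. That is adequate for the major leukocyte populations.

The dNTP concentration would matter if the polymerase had to fill a gap and stop precisely for ligation (results differ between labs on whether more dNTP hurts capture there). But these arms abut, and Stoffel fragment only enters after the circles have formed. Here 200 µM is an ordinary PCR concentration. In 50 µL it supplies about 13 µg of nucleotide, far more than a library needs. Uracil is no obstacle either, since the polymerase copies the synthetic probe. Small differences in efficiency could compound over the cycles, but counting molecular identifiers largely removes that bias.

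That leaves the ligase to distinguish the two states. The likeliest error is the methylated probe's G pairing with U on an unmethylated target, a wobble that ligases reject imperfectly. Even a few percent misligation would produce a reproducible offset, which the standard series measures and corrects, along with unequal capture by the paired probes. Because the CpGs are isolated, neighbouring methylation shouldn't make the arms bind differently in donors and standards.

Could leftover probe swamp the signal? It greatly outnumbers the circles, but unligated probe lacks a continuous path between the primer sites, and the exonucleases remove it. Any template-independent products would show in the no-template controls. Heat inactivation protects the PCR primers, and incomplete bisulfite conversion has its own control.

I see no enzymatic risk large enough to justify a change or an extra check, so I would run the protocol as planned.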